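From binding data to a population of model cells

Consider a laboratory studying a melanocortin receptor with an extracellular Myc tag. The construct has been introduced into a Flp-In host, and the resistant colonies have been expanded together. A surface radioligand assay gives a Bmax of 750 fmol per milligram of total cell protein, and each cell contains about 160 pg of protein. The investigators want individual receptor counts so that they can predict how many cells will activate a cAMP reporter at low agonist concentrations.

Measure how expression is distributed before choosing a curve to describe it. A common integration site makes clone-like behaviour seem likely, but selection demands only resistance. Some receptors express evenly, whereas others range from undetectable to very abundant within one pool. If half the cells are negative, a uniform model doubles the number of expressers and halves their receptor count. Evidence for such pools is qualitative, and their cause and frequency are unsettled.

Use flow cytometry or imaging, with parental cells defining the detection limit. In images, identify cells by their nuclei so that negatives are counted. Match the stain to the compartment the radioligand reaches: here, apply anti-Myc to chilled live cells. Permeabilised cells report total receptor, which can be substantial even when the surface is dim.

Next calculate the mean, M = 0.602 × Bmax × P, where P is picograms of protein per cell. In this example M is about 72,000. Scale background-corrected intensities to that average and resample them. Alternatively, assign approximately zero to the negative fraction f and give the remainder a mean m = M/(1 − f). Lognormal expressers with coefficient of variation c have σ² = ln(1 + c²) and μ = ln(m) − σ²/2. The overall CV is √[(c² + f)/(1 − f)].

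When staining is unavailable, keep M constant and explore f of 0, 0.25 and 0.5 with c from 0.35 to 1.5, purely as stress tests. Include a small nonzero count for negatives, which may still signal. Conclusions that differ between scenarios require measurement.

Finally, verify the simulated mean, negative fraction and upper tail. Where possible, co-stain for receptor and signalling, comparing positive and negative cells within each well.

Sorting the brightest tenth may improve uniformity, but both Bmax and the distribution must then be remeasured. A signal peptide can raise expression without evening it out. Rely on a single narrow curve when staining shows one tight positive peak.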